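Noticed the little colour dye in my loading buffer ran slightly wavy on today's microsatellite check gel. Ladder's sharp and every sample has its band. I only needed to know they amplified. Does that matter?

No, that doesn't matter. A sharp ladder and a band in every sample tell you what you needed to know, so carry on with the genotyping.

The dye runs independently of the DNA, and a slight wave usually reflects small differences in salt, heating or gel thickness. There's no need to rerun it.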